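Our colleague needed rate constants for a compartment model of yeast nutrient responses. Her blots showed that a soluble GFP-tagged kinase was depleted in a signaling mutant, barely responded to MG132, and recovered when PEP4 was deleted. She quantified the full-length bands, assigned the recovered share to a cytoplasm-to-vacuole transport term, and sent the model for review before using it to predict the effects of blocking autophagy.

The transport term is not yet supported. Pep4 loss might stabilize the kinase in the cytoplasm by altering nutrient signaling, although that mechanism remains untested. Use CMAC staining to see whether the recovered kinase is vacuolar. In the mutant retaining Pep4, look for luminal fluorescence and free GFP near 27 kDa, and confirm that this band needs Pep4. Compare phosphatase-treated and untreated extracts, since reduced phosphorylation on rescue suggests an upstream effect. Without evidence of delivery, model Pep4-dependent loss at an unspecified site and withhold the autophagy predictions.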